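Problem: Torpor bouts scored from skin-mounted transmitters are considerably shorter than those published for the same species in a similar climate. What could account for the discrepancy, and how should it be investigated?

The likeliest cause is a difference in scoring. A lower cutoff shortens bouts, as does excluding cooling and rewarming, and some papers report daily totals or omit brief bouts. Rescore your data using the published definition, then plot about ten animal-days with the cutoff, scored bouts and roost temperature overlaid. In bats at cool sites, cutoffs based on modal or pre-emergence temperature can be too low, because skin may stay cold for days and even at departure. If so, try each bat's 80th percentile of all readings minus 3°C, a rule of thumb that works only if that percentile falls among truly warm readings.

Next, look for fragmentation. If daily totals match the literature but bouts are more numerous, signal gaps or spurious readings are probably splitting them. Remove impossible jumps, bridge gaps of up to about 15 minutes when both sides are clearly torpid, and treat bouts ending in longer gaps as censored. Check that the script does not split bouts at midnight.

Tags may also read warm because of sunshine, huddling neighbours or calibration drift. Compare traces with a logger at the roost, check recovered tags in a water bath, and correct or exclude the affected periods.

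If the scoring holds up and the traces show clean, complete arousals, the difference is probably real. Reproductive, well-fed animals and those in warm roosts often use shorter bouts, and a similar climate does not guarantee similar roost temperatures. Compare like seasons and classes, omitting the first day after tagging.

Where the published methods are too vague to reproduce, ask the authors for a few traces, or report daily torpor time at several cutoffs.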